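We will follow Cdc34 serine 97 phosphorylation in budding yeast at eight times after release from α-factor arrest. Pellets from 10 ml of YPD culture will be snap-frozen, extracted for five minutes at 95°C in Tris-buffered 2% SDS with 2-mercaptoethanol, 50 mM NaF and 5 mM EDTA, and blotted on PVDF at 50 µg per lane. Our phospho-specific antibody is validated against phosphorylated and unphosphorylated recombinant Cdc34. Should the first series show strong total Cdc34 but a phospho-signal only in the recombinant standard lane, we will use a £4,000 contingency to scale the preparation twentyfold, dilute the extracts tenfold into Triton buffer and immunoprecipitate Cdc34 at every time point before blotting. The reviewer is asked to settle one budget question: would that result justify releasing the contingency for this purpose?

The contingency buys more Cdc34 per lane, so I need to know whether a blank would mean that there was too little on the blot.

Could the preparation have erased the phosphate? Hot SDS with fluoride and EDTA should stop phosphatases, and phosphoserine usually survives brief heating, so I see no warning in the recipe. Still, all eight samples share that one preparation, and the contingency would use it again. I would be staking the whole sum on an assumption that one extra pellet could test.

Here the assumption turns out to be unsafe, something suggested by limited experimental evidence on Cdc34 rather than by reasoning about it. Its serine 97 signal can vanish after hot SDS extraction although the total protein blots well, yet be visible in ordinary amounts of extract made with glass beads in Triton buffer or urea. The cause is unknown, and I would not generalize it to other sites.

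So that result would not justify releasing the £4,000. I would take two pellets from one culture, process one at 95°C as proposed, and bead-beat the other in about 300 µl of 8 M urea for three one-minute rounds, cooling between them and never heating it. I would compare phosphorylated and total Cdc34 at 50 µg per lane, with excess unphosphorylated recombinant protein as the specificity control. If the urea extract shows the band, the time course should be run that way at its original scale.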